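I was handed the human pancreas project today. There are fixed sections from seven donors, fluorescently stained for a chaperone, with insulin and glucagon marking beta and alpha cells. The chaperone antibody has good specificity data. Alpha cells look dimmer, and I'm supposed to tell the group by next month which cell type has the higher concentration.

What would make dimness misleading? If alpha cells hold the chaperone in a complex that covers the epitope, a perfectly specific antibody would underreport it in every donor. Normalizing wouldn't rescue even the ranking. I have little evidence on how often that happens, so I need a second antibody, from another host and ideally to another epitope, on the same cells.

I'll titrate the pair, check competition against single stains and swap dyes. Using masks from the hormone channels, I'll collect background-subtracted means A and B. For clearly positive cells, I'll plot d = log2(A/median A) − log2(B/median B) against type and size, using field medians and donor-level confidence intervals. A one-unit separation would mean twofold disagreement.

Then I'll compare alpha with beta cells using each antibody. I can believe a difference if both give the same direction and it dwarfs their disagreement. If they clash, I can't average my way out, and I'll request mass spectrometry of sorted cells. Until then, my slide names the reagent and says "weaker labeling, possibly reflecting detection."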